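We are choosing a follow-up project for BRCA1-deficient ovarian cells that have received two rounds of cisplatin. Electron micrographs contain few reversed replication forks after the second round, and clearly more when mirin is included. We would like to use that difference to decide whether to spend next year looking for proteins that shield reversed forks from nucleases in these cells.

That project assumes the forks are being destroyed. Roughly, observed reversal = formation × survival. Mirin improves survival, but it also suppresses detectable daughter-strand gaps and may, though this is unproven, steer repriming forks toward reversal. Either factor could therefore explain your increase.

Estimate them separately under identical dosing. For survival, measure nascent-tract shortening on DNA fibers. For formation, count reversed forks without mirin in BRCA1-restored cells, which protect them, after one round and after two. If twice-treated deficient cells keep their tracts and reversal falls in restored cells, investigate suppressed formation instead.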